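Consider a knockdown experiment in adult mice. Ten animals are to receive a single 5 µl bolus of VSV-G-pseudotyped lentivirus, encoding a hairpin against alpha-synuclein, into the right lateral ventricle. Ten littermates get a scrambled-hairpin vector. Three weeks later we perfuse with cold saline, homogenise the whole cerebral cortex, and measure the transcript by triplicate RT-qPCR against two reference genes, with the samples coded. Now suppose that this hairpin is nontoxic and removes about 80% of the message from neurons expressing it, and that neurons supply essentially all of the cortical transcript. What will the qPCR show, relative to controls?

If I imagine this experiment giving a misleading answer with sound reference genes, tight triplicates and healthy scrambled controls, the step I can't see is delivery. The 80% applies only to neurons expressing the hairpin, so the fall in the homogenate is 80% multiplied by the share of cortical transcript that comes from those neurons.

My first thought is that a right-sided injection might treat only one hemisphere, capping the reduction near 40%. But the ventricles communicate, and 5 µl is a substantial bolus for a mouse, so I expect some vector to travel through the cerebrospinal fluid. The side injected is a minor issue.

The harder step is getting from that fluid into the cortex. A small oligonucleotide can enter tissue widely by this route, but a lentiviral particle is roughly 100 nm across, larger than most extracellular gaps. VSV-G also lets it bind the first cells it meets, and the vector cannot replicate and spread. In an adult, it will mainly transduce ependyma, choroid plexus and some adjacent cells, plus a small patch along the needle track. Even a 20% fall would require transducing a quarter of cortical neurons, which means millions of cells. My rough estimate is a percent or so at most, giving less than a 1% fall, or about a hundredth of a cycle.

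I therefore expect the qPCR to show essentially no difference, with the hairpin group near 100% of controls, although the hairpin works. I would confirm the distribution in sections from a few pilot animals, using a reporter or in situ detection of the vector. To test this lentivirus, I would inject it directly into cortex and dissect the transduced patch. For cortex-wide knockdown, I would switch to an intraventricular antisense oligonucleotide, neonatal intraventricular AAV9, or intravenous AAV-PHP.eB in a permissive strain such as C57BL/6.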